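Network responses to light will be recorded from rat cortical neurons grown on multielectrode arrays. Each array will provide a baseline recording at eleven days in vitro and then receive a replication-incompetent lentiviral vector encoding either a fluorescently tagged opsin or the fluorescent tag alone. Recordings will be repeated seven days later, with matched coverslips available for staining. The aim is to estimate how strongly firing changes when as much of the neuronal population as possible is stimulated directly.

Delivery will include hyaluronidase, because the hyaluronan-rich matrix present at this age appears to shield neurons from vector. With vector alone, weak responses could partly reflect avoidable gaps in opsin expression.

After baseline recording, each array will retain 600 µL of conditioned medium minus the vector volume. It will receive 300 µL of warm, same-day bovine testicular hyaluronidase at 90 U/mL in complete medium, and then vector. The resulting 30 U/mL will remain undisturbed for at least 48 hours in both arms.

Evoked firing will be reported alongside the reporter-positive percentage of NeuN-stained cells on matched coverslips. Propidium iodide and Hoechst counts at three and seven days will test the expectation that survival is unchanged.

Digestion could itself alter synaptic function, and the evidence for the protocol is slim. Preliminary arrays and coverslips will therefore receive 0, 10 or 30 U/mL. If 30 U/mL disturbs spontaneous firing, we will use 10 U/mL, or none if that also does. No conclusions about intact perineuronal nets will be drawn.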